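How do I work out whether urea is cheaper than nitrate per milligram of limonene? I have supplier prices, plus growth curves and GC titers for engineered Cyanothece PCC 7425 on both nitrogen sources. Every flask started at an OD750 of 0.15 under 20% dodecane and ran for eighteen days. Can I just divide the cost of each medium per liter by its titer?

That would probably overprice the limonene made on urea. Dodecane is nearly harmless to this strain on nitrate but stunts thin urea cultures, losing more product than early capture saves. First rerun both media at equal nitrogen, in triplicate, adding solvent immediately, after 72 hours, or never. Divide growth with solvent by growth without it to check tolerance. Then cost each medium using its best total recovery per liter of culture. The 72 hours is a lightly tested starting point, and even then urea may give only half the nitrate titer or less.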